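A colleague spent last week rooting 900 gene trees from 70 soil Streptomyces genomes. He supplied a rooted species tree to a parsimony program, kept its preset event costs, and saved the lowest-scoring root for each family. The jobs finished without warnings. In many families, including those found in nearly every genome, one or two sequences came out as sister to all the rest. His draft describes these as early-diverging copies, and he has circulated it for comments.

Those lopsided roots need rechecking before they are interpreted. Frequent horizontal transfer pushes parsimony roots toward terminal branches, and mistakes in the gene trees further reduce accuracy.

He should first reroot everything by minimal ancestor deviation (MAD), which is much less affected by either. It takes each pair of leaves i and j, their implied ancestor a and path lengths d, and minimizes the root mean square of 2d(a,i)/d(i,j) − 1. Reconciling these trees will give approximate transfer counts. Families exceeding about one transfer per twenty leaves, or one per ten for almost error-free trees, should keep their MAD roots, even at a slightly worse parsimony score.

For the others, he should repeat his search with loss, duplication and transfer weighted 1, 2 and 5. The preset transfer weight of 3 is too low for rooting, and lowering it to reflect frequent exchange makes matters worse.

Finally, he should compare smaller-to-larger root clade ratios in widespread families with the species tree's ratio. Agreement is indirect support, assuming few transfers cross the deepest split. Markedly unclocklike families remain uncertain.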